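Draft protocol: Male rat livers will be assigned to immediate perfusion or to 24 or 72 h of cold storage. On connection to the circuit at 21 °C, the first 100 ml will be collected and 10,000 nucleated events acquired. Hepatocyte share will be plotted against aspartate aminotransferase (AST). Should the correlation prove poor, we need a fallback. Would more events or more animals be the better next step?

Comments: Both fallbacks treat disagreement as noise, but these two measures ask different things of a damaged cell. An enzyme can escape from one that is ruptured or still anchored, whereas cytometry needs it intact and free at the moment of collection. An early count may therefore fail systematically where damage is greatest.

In this design, expect the 72 h livers to combine high AST with a first-effluent hepatocyte share some eightfold below that at 24 h. It remains unproven whether rupture or anchorage accounts for this. Extra events or animals would only make the wrong order more convincing, or persuade you to drop a usable assay.

Severely injured livers shed their intact hepatocytes later, so the next thing to try is perfusate from the entire recirculation period.

1. Divert the first 100 ml. Treat few hepatocytes there, alongside high AST and potassium, as a warning of severe injury.
2. Recirculate about 400 ml for three hours, keeping duration and pressure limits the same throughout the study.
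3. Collect the mixed perfusate before any fresh flush.
4. Concentrate at 200 g and stain within an hour.
5. Plot this sample's hepatocyte share against AST, and check that it rises from fresh to 24 h to 72 h.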